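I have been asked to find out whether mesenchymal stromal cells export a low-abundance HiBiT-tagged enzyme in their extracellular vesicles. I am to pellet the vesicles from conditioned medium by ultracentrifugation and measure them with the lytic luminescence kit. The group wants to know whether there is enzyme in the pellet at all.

First I need vesicles from cells expressing the enzyme without its tag, pelleted identically and read at equal volume, with three independent preparations of each kind. Concentrated MMLV/VSV-G particles give tag-free lytic signal that buffer and unconcentrated medium from untransfected cells miss. Whether vesicles do is an open question, so I must check, since it could swamp a scarce enzyme. If my untagged pellets read negligibly, I'll proceed. If they read substantially, I'll claim export only with signal clearly beyond their spread and a confirming immunoblot. Otherwise, I'll report it as not detected above untagged background.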